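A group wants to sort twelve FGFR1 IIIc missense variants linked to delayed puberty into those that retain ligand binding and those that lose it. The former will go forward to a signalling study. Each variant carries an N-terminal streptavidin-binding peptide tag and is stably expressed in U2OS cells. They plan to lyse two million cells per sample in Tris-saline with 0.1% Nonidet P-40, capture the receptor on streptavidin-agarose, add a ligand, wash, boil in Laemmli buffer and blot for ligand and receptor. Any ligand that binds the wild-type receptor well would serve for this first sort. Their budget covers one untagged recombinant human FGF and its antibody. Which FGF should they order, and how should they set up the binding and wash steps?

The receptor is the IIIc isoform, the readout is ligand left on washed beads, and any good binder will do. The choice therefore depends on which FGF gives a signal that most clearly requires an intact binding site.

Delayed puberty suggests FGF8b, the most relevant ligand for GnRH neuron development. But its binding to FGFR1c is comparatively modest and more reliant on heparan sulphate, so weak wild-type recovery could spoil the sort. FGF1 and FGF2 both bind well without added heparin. Since either binds the receptor, which leaves less behind when no working receptor is there? Everything retained by the resin ends up in the boiled sample, and that background would push every variant towards the wild-type value.

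One might expect the less basic FGF1 to be cleaner, but sticking to a particular support cannot be worked out from net charge. In practice FGF1 can bind strongly to streptavidin-agarose itself, while FGF2 is usable on it. This is a thinly documented observation with no established mechanism, and incubating ligand with bare resin is how to see it. With only one purchase possible, it is enough to decide the matter.

They should order FGF2 and its antibody. After capturing the receptor, wash the beads in lysis buffer and PBS, then incubate with 5 µg FGF2 for one hour at 4°C. Heparin is unnecessary. Wash in lysis buffer with the Nonidet P-40 raised to 0.3%, follow with PBS, and boil for blotting.

Run FGF2 with empty beads alongside, and require wild type to stand well above that blank before comparing ligand per receptor. I am fairly confident this will serve for a first sort, though it will not establish equal affinity.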